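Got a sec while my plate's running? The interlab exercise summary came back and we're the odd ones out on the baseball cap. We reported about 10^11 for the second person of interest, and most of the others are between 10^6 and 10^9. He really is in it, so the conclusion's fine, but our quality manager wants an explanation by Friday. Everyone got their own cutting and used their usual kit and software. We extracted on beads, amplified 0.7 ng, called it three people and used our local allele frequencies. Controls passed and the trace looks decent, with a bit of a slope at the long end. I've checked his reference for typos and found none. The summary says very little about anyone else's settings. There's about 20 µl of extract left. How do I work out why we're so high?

Most likely your cutting held a larger share of his DNA. Caps are patchy, and a change in mixture proportion can easily move an LR by several logs. Kit and calculation differences could supply the rest, so there may be no error. I'd work in this order:

1. Check the propositions. Conditioning on the first person of interest can legitimately raise the LR. Including that person only in the numerator credits their evidence to the second, so rerun if that happened.
2. Ask the organiser today for the others' kits, software, propositions, contributor numbers and mixture proportions. Ask about reporting too, since 10^9 may be a reporting ceiling and other values may be lower bounds.
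3. Look at his estimated proportion and per-locus LRs. Strong peaks with support spread across loci fit a favourable cutting. If one or two loci dominate, check for artefacts, frequency table errors and the minimum allele frequency.
4. Recalculate using only the loci shared by the common kits. Extra markers such as SE33 or the Pentas can add a few logs together.
5. Rerun with one change at a time: a published frequency set, theta at 0.01 and 0.03, and four contributors if the trace allows it. Confirm that the degradation fit follows that slope, and repeat the original run unchanged, which should agree within about a log.

Keep the extract until you've done those. If the gap remains, amplify in duplicate at 0.7 ng, ideally also with a kit the others used. Similar LRs show that the result is reproducible for your extract. Better still, have another participant interpret your original data. If they get around 10^11, the difference lies in the sample or its processing, while 10^8 points to interpretation.

For Friday, list the change in log LR from each test, alongside the correct inclusion and passing controls. Describe cutting variation as the probable explanation for any remainder unless the others' proportions confirm it.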